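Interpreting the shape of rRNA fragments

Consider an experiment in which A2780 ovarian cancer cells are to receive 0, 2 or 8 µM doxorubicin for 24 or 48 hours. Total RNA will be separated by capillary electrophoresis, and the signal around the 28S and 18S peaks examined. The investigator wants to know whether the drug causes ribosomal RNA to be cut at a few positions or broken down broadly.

Fragment shape cannot settle this until the culture's infection status is known. Clean A2780 cells respond to doxorubicin with a diffuse smear, whereas Mycoplasma-infected cells yield a few sharp bands. Trusting bands and rejecting smears therefore favours contamination over the drug's own effect. Before proposing a mechanism, test the culture that supplied the RNA by Mycoplasma PCR, including positive and negative controls. If it is negative, interpret the pattern obtained. If it is positive, repeat with never-infected cells, or antibiotic-cured cells that retest negative, and draw the conclusion from them.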